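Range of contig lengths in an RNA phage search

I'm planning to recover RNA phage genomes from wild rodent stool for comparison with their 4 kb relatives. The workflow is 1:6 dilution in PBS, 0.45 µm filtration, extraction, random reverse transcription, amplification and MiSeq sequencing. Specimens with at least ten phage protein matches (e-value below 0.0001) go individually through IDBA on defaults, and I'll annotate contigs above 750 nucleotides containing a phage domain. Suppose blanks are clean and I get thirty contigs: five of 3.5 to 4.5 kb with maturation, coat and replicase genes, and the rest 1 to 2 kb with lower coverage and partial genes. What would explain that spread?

An RNA phage in this workflow begins as a particle roughly 25 to 30 nm across, with its genome protected inside a capsid. Dilution in PBS is mild, ordinary waits expose little of the RNA to stool nucleases, and the particle passes easily through a 0.45 µm filter. The RNA becomes vulnerable at extraction, where the lysis reagents also inactivate nucleases. Some breakage is possible, but random priming and short-read assembly need only overlapping fragments. Degradation would therefore matter mainly by reducing the amount of usable template, and five essentially full-length assemblies argue against a general failure.

The genome is next copied in patches, unevenly because it is highly folded, and competes with abundant bacterial, dietary and host nucleic acid during amplification. A plentiful phage still supplies overlapping reads along its whole length. A scarce one leaves gaps, at which IDBA ends the contig. Closely related strains within a specimen can also break an assembly, but if that were the main cause, many short contigs should have high coverage.

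The short contigs might alternatively represent naturally small genomes. However, a complete small genome should contain intact reading frames and need not have low coverage. These contigs have partial genes, and the replicase alone ordinarily takes up roughly 1.5 to 1.8 kb, leaving little or no room for the other functions.

The spread is best explained by differing phage abundance and uneven coverage, which produce differing degrees of assembly completeness. The five contigs of 3.5 to 4.5 kb are complete or nearly complete in coding content and suit whole-genome comparison, although their exact ends remain unverified. The other twenty-five are most likely fragments of similarly sized genomes and should be reported as partial, bearing in mind that several from one specimen could belong to the same phage. Deeper sequencing or gap-spanning RT-PCR should extend many of them.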